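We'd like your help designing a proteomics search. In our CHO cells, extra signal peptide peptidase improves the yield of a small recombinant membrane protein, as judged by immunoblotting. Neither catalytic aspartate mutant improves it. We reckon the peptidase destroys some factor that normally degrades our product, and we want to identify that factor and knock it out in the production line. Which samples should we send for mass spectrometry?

Hold the samples until you know that the gain needs cleavage, because your factor may not exist as a substrate. The peptidase could be sheltering the intact product through contacts that need both aspartates. Your blots would look identical, and proteomics would still return real substrates with no bearing on yield.

First, build a few PAL-motif variants, which leave the aspartates alone. Choose one with normal abundance and ER localization that fails to cut an established substrate, such as XBP1u.

Second, rerun your yield comparison with it in independent transfections. For each mutant, divide its gain over empty vector by the wild-type gain, and put an interval on that fraction.

Third, immunoprecipitate the product and measure bound peptidase relative to product captured. Don't skip this, since PAL variants are known to preserve protection in just one pairing.

A fraction near one for the PAL variant means you should drop the substrate hunt and explore co-expressing that variant. If all inactive variants bind but give no gain, go ahead, comparing membranes from wild-type, PAL and vector cells. If they lose binding as well, the search remains a gamble.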